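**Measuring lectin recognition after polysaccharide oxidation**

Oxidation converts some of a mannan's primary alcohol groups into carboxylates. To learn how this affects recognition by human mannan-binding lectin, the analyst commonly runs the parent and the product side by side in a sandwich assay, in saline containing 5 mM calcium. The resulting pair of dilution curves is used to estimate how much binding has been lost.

Taking these curves at face value can overstate the loss. Even when calcium vastly exceeds the carboxylates, raising it to 30 mM or more can restore part, though not all, of the product's signal without affecting the parent's. Titrate both at 5, 30 and 100 mM calcium, maintaining each level through every step. For each, divide the product concentration by the parent concentration giving an equal unsaturated, blank-corrected response. Report every ratio, and base the conclusion on the lowest level where the ratio plateaus. No general correction factor is established, so test each lectin and polymer pair.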